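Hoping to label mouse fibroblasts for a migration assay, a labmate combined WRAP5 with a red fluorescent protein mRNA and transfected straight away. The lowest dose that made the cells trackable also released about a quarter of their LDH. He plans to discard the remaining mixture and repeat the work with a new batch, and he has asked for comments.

He should keep that tube at 4 °C. Already assembled WRAP5:mRNA particles can become much less damaging after one to three months while still expressing well, so another fresh batch may simply repeat the injury. In a month, he should put stored and fresh particles on the same plate at equal doses, then measure LDH and fluorescence at 24 hours. The older batch is preferable if cells leak less and remain trackable. That check matters because the effect has only limited support, from HeLa cells, and fibroblasts may behave differently.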